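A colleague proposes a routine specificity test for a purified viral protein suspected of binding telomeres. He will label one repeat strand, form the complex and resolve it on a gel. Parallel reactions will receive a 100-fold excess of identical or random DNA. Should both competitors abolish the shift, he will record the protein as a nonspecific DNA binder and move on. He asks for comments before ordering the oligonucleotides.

The gel can establish DNA binding, but the stopping rule could discard a selective protein. In vitro, the U94 fusion protein from human herpesvirus 6B fails this very test. Measured by surface plasmon resonance, however, it has no detectable affinity for a scrambled strand and favors the C-rich repeat strand by around 100-fold over the G-rich one. The two assays use different conditions, and the discrepancy remains unexplained. His protein need not behave alike, but his design would not tell him.

The main change is to widen the order to both strands, the duplex, and scrambled controls that preserve length and composition. He should titrate protein against each, on a chip or carefully on gels, across concentrations that bracket the dissociation constant, and include the tag by itself. He can then give ratios of apparent constants, or a lower bound on the constant where nothing binds detectably. Selectivity among single strands would not establish it for duplexes.

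The plan should go ahead with these additions, and any verdict on specificity should wait for the affinity comparison.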